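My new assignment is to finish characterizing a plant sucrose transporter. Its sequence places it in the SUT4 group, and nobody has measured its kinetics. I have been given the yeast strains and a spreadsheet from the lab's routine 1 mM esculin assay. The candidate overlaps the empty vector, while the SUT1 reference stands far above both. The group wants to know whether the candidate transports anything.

Numbers like these can arise from a dead protein, but also from a healthy one given too little substrate. The fraction of top speed is S/(Km + S). If I imagine a Km of 8 mM, a substrate concentration S of 1 mM gives one ninth, whereas 8 mM gives half. With modest capacity, one ninth could vanish into background altogether. The reference has high affinity, so it cannot tell me which explanation applies.

My priority is therefore more esculin. Potato SUT4 is detectable with 8 mM at pH 5, and I will begin there. That figure rests on little replication, and other groups report inconsistent outcomes, so I need to test it for myself.

I will prepare 1, 2, 4 and 8 mM in 25 mM citrate at pH 5, look for crystals, and leave out calcium because high levels inhibit transport. Background may grow with concentration, so vector cells get all four solutions too.

Pellets go into 200 µL each for an hour of shaking at 30 °C. Afterwards I will centrifuge for five minutes at 1,300 × g and rinse twice in 200 µL of buffer. I will excite at 367 nm, collect at 454 nm and normalize to OD600. I want a concentration at which the candidate beats its matched control on repeated runs. Adjusting pH can follow, bearing in mind that more acid may weaken the signal.

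I also need evidence of specificity. Separate incubations will get 20 mM sucrose, glucose or sorbitol. At 8 mM esculin, I would be content with sucrose removing roughly half the uptake and the others very little, given such a small excess. Work on variants or partners waits until then.

If everything stays flat, the protein might be stuck inside the cell or unable to carry esculin. I would run radiolabelled sucrose before giving the group a verdict.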